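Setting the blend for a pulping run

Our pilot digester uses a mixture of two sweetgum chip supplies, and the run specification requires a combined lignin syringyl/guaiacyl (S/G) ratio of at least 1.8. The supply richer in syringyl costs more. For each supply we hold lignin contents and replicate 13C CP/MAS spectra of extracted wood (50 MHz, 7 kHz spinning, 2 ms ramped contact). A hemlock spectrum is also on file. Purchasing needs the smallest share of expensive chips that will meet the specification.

A blend calculation needs absolute ratios, so do not obtain them by subtracting hemlock. That shortcut generally identifies the richer supply, but cuts S/G roughly in half, probably because the softwood's 153 ppm shoulder erases some true S intensity. An achievable specification could then appear impossible.

1. Represent S with a line at 153 ppm and G with lines at 148.5 and 146.5 ppm. Add any neighbors entering the window, so they cannot inflate either total.
2. Begin with pseudo-Voigt profiles that are 90% Gaussian. Overlapping fits depend on their starting point, so use positions and widths from two-dimensional carbon correlation spectra of enriched wood. Estimating widths from hemlock and the most S-rich sample is a plausible but untested fallback.
3. Refine against one typical spectrum, restricting positions to about 0.1 ppm of travel and widths and shapes to minor adjustments. This keeps the lines physically meaningful.
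4. Fit every replicate with those parameters locked and only amplitudes free. Otherwise, drifting lineshapes can masquerade as differences between supplies.
5. Compute R = A(153)/[A(148.5) + A(146.5)], where A is area. Both units supply two carbons, so R equals S/G.
6. Perform about seven full rounds, lowering the starting Gaussian content from 90% to 10%, and average them. A standard deviation around 0.1–0.2 is normal and describes only the fit's sensitivity.
7. Convert each ratio to an S fraction, f = R/(1 + R), because ratios do not mix linearly. The target fraction is 0.643.
8. Find the expensive supply's share of the lignin, x = (0.643 − f₂)/(f₁ − f₂), where 1 denotes expensive and 2 denotes cheap. Below zero, cheap chips suffice. Above one, no blend qualifies.
9. Allow for the lignin contents, L. The approximate dry-mass share is (x/L₁)/[x/L₁ + (1 − x)/L₂]. Recalculate it for each round to show purchasing the spread.
10. Before ordering, inspect residuals for the extreme ratios and test both supplies by HSQC, a semi-quantitative but independent check. The fitting was developed on poplar, and not every laboratory finds the same behavior.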